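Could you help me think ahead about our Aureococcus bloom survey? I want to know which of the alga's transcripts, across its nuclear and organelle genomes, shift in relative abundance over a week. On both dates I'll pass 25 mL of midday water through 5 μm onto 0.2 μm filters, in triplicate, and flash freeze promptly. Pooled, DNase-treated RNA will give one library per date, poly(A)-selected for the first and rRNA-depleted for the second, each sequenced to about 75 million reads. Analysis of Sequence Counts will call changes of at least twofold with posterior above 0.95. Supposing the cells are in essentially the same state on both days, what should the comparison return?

The two libraries will sample different sets of RNA molecules. Poly(A) selection captures mature nuclear messages well, but most chloroplast and mitochondrial transcripts lack long, stable tails and are recovered poorly. Ribosomal depletion keeps them, along with noncoding and incompletely processed nuclear RNA. Photosynthesis transcripts such as psbA and rbcL are very abundant, so their share of the algal reads could plausibly rise tenfold or more with no change in the cells.

That gain will lower the share left for ordinary nuclear messages, and differences in length and coverage bias will move individual genes further. The depleted library will also contain bacterial RNA from the filters, reducing your useful depth.

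Having one library per date might seem the main weakness, but pooling three filters smooths sampling variation, and counting noise at this depth rarely produces twofold changes in well-expressed genes. The preparation bias is much larger and coincides exactly with date. Analysis of Sequence Counts cannot distinguish it from biology, and deep sequencing only makes the calls more confident.

To cover all three genomes, use rRNA depletion on both dates, ideally keeping the triplicates as separate libraries. As planned, the comparison should return many false changes with posteriors above 0.95, led by organelle and other nonpolyadenylated transcripts apparently rising on the second date, with some nuclear messages apparently falling.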